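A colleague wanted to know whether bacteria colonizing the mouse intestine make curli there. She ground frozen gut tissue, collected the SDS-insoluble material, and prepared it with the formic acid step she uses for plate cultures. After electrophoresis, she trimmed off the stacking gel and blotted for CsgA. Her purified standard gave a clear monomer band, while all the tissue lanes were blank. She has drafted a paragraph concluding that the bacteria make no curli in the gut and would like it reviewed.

Blank lanes like these can arise when curli is scarce or absent, but also when intact fibers never leave the well. One acid treatment usually dissociates cultured curli, yet in tissue it can leave essentially all the signal at the top of the gel, which she discarded. Her standard cannot exclude this, because purified fibers may dissociate more easily, even when spiked into tissue.

She should start again with three complete acid rounds, allowing a little over three days.

1. Grind cecum and colon under liquid nitrogen. The cecum often gives stronger bands.
2. Boil 50 mg of powder in 500 µL of SDS sample buffer for 10 minutes. Spin at 25,000 × g for 5 minutes and wash the pellet twice with 500 µL of water.
3. In a fume hood, disperse the pellet in 500 µL of 90% formic acid.
4. Freeze the entire suspension at −80°C for 1 hour and lyophilize for 24 hours in acid-compatible equipment.
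5. Perform steps 3 and 4 twice more, using fresh acid.
6. Resuspend in 50 µL of 1× SDS sample buffer and spin at 25,000 × g for 2 minutes.
7. Immediately load 20 µL of unboiled supernatant on a 5% stacking, 12% resolving gel. Transfer with the wells attached and probe for CsgA.

Alongside acid-treated purified curli, she should look for monomer at about 15–17 kDa and dimer at twice that. Material that stains only in the well needs further rounds before scoring. Identically processed tissue from uncolonized mice, and ideally mice carrying a curli-deficient mutant, will show whether that staining is specific.

The evidence is qualitative and limited to Salmonella in mice, so she should compare zero, one and three rounds on equal aliquots, watching for signal to move from well to bands. She also needs several animals and their bacterial loads, since sparse colonization can escape detection.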